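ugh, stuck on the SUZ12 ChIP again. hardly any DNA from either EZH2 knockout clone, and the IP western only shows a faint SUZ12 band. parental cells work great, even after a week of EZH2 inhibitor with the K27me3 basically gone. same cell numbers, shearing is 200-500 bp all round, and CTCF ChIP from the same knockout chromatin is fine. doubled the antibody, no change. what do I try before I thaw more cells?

Your knockouts probably contain much less SUZ12. PRC2 subunits stabilise one another, so removing EZH2 can deplete SUZ12, whereas the inhibitor leaves the complex intact. Good CTCF ChIP and no gain from extra antibody both fit.

1. Blot leftover input or lysate for SUZ12 and EED beside a parental dilution series, with H3 for loading. Reverse the crosslinks first for fixed material. If SUZ12 drops about as much in the input as in the IP, the ChIP is working.

2. If input SUZ12 is normal, blot any saved unbound fraction. SUZ12 left there suggests poor capture, so try an antibody against another epitope.

3. If capture improves but DNA stays low, the remaining SUZ12 may be poorly bound to chromatin. Run qPCR on your existing eluates at a few strong parental peaks and a negative region, since low total yield can hide real enrichment.

If SUZ12 is depleted, report that and use the inhibitor-treated cells to ask about catalytic activity. Rescue with wild-type versus catalytically dead EZH2 is the genetic version. I'd only thaw more to map residual binding, using three to five times the cells and spike-in chromatin so that normalisation doesn't hide a global loss.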